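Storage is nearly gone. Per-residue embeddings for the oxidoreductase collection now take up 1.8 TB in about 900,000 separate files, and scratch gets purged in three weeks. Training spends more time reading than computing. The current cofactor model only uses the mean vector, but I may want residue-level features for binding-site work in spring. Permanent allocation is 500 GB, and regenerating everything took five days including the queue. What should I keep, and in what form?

Keep the mean vectors for everything, plus per-residue embeddings for the proteins you're likely to use in the binding-site work. The rest can go, since five days of regeneration is a tolerable cost for something you may never need.

Compute the means first, in one pass, excluding padding and special tokens. Save them as a single float32 NumPy array with a matching accession list. At 1,280 dimensions, for example, 900,000 vectors take just 4.6 GB, so you can load the whole array into memory, which should remove the reading bottleneck.

For spring, select proteins with ligand-bound structures or experimentally supported binding-site annotations, using BioLiP and UniProt, and add cluster representatives if you want broader coverage. Your files average 2 MB, so 50,000 proteins would take about 100 GB, or 50 GB if you can convert from float32 to float16. That conversion is usually harmless, but check a sample for overflow and changed predictions. Pack them into HDF5 shards of a few gigabytes, with residues concatenated and an index of each protein's shard, offset and length.

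I wouldn't try to squeeze in the whole collection. Halving the precision still leaves 900 GB, and lossless compression gains little on embeddings. If they're currently float32, int8 would get you to about 450 GB, but would nearly fill your allocation. If your institution offers cheap archive storage, send the full set there in large tar files. Otherwise, when you need predictions across the collection, embed each batch, score it and save only the scores.

Keep the exact sequences, model checkpoint, layer number, truncation settings, script and software environment so that you can regenerate matching features. Aim to finish the transfer this week, as reading that many files can be slow, then reproduce a cofactor result from the permanent copy while the originals still exist.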